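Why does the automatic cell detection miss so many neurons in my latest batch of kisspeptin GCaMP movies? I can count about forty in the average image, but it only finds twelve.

Most likely your detector looks for activity, while your eye picks out brightness. Suite2p and CaImAn normally find pixels that fluctuate together, so a visible but silent neuron gets skipped. Kisspeptin cells can be quiet for long periods, and damaged ones often stay bright and flat.

To check, draw ROIs by hand on ten missed cells and plot their background-subtracted traces, including any KCl challenge. If they are flat but respond to KCl, they are healthy and quiet, so segment the average image with Cellpose instead. If they fail KCl too, especially with filled nuclei, suspect slice health or overexpression and exclude them.

If the missed cells have clear transients, look at the settings. Check that cell diameter and frame rate match this batch, particularly if the objective or binning changed, then inspect the rejected ROIs and lower the threshold gradually. Synchronised neighbours can also be merged, so tighten the merging criterion if one ROI covers several cells. If cells drift during playback, redo the motion correction first. Running an older, good movie through the same pipeline will show whether the software or the recordings changed.

With only forty cells, drawing them all by hand is a perfectly good fallback. Whichever method you choose, apply it to every batch, because dropping silent cells inflates average activity and can hide group differences.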